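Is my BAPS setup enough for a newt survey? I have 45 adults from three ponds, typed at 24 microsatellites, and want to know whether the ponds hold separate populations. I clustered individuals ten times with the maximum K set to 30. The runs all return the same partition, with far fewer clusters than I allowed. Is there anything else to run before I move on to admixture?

You can go ahead. Agreement among BAPS runs can mislead when there are around a thousand individuals or more, because a modest maximum K makes the starting groups so large that small, faintly distinct populations get lost. That situation calls for checking against a site-level score and trying maxima in the hundreds.

You have 45 newts and up to 30 starting groups, so your search already begins with the sample very finely divided. Keep the partition with the highest log marginal likelihood, make the usual check for siblings, report your settings and estimate admixture.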